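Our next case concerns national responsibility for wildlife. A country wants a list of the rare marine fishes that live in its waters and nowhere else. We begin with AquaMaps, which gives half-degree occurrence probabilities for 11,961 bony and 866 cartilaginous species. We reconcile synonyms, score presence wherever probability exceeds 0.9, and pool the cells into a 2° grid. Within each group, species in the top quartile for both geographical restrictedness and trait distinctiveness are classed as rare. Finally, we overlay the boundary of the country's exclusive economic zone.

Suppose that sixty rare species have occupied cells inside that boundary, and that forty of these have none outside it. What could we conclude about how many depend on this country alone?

The obvious reading is that forty species live here and nowhere else. For that to follow, however, an empty cell must mean that the fish is absent, and ours means only that its score did not exceed 0.9. AquaMaps scores describe how well depth, temperature, salinity and other conditions suit a species, so our cutoff keeps its best habitat and discards the rest. A fish scoring 0.95 here and 0.8 along a neighbour's coast could be common in both countries, yet we would count it as exclusive. Because suitability usually fades gradually and ignores borders, this could affect many of the forty. Pooling into cells roughly 220 km from north to south does not restore those ranges, and it blurs the boundary further.

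We therefore have forty candidates whose modelled core habitat lies in or near the country's waters, and the number confined there may be much smaller. Before listing any as the country's sole responsibility, we should repeat the overlay at half-degree resolution with lower cutoffs, then check the survivors against specimen records and regional checklists.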